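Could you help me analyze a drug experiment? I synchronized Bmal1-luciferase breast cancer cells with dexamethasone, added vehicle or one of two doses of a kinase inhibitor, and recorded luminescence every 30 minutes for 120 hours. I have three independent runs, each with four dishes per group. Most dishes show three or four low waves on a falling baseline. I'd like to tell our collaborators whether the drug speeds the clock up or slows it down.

Measure period five separate ways before giving them a direction. Low waves like yours can change shape between cycles, moving each landmark differently. With three troughs, a two-hour displacement of the last changes the estimated period by an hour. If dishes share the distortion, one estimator can show significant shortening while another shows significant lengthening.

1. Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, and smooth over three hours. Use hours 24 to 96 for every estimator.

2. Check rhythmicity separately. Remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a background proportional to 1/frequency². Report the fraction passing per group, because barely rhythmic controls make a poor reference.

3. For each dish, fit y = A·exp(−kt)·cos(2πt/τ + φ) to obtain the period τ. Also calculate the mean intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. Keep five columns, since averaging would conceal conflicts.

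4. Divide the standard deviation of each dish's five estimates by their mean, and plot this by group. A few percent is reassuring and around 10% is worrying, though neither is a validated cutoff.

5. For each estimator, compare each dose's mean with vehicle using 10,000 label permutations within runs. Apply a Bonferroni correction.

6. Report all five differences per dose. If their signs agree, give the direction and range, even if some miss significance. Call an effect found by only one estimator tentative. If significant effects oppose each other, tell your collaborators that no consistent period change could be established because the direction depended on the method.

Evidence on how often such reversals happen is thin, and no estimator is known to be best. Check your conclusion with a Per2 reporter or longer recordings.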